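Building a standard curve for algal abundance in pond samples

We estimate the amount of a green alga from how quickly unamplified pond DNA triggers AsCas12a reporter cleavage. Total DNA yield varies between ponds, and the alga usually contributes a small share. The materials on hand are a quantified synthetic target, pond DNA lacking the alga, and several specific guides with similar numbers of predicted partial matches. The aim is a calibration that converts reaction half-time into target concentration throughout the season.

1. Choose the guide before calibrating. Unrelated DNA holds Cas12a at sites with a PAM and matching seed, and a delayed reaction reads as less alga. Similar match counts can hide severalfold differences in this delay.
2. Count purines, G/C bases and uracils in each guide's eight spacer bases nearest the PAM. Whole-spacer averages conceal these features.
3. Advance seeds with about five or more purines, favoring those low in GC, as they generally resist background best. Reject pyrimidine-rich seeds, and uracil-rich ones first, as they generally resist it worst.
4. Run triplicates with and without alga-free pond DNA at the working concentration. Subtract no-target controls and record the time to half plateau. This check is needed because the ranking has exceptions and is untested in natural mixtures or with very scarce target.
5. Calculate r = half-time with pond DNA / half-time without. Prefer an adequately fast guide with r near one, since its calibration depends least on background.
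6. Prepare standards in alga-free pond DNA and match total DNA across standards and samples, because even good guides slow somewhat.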